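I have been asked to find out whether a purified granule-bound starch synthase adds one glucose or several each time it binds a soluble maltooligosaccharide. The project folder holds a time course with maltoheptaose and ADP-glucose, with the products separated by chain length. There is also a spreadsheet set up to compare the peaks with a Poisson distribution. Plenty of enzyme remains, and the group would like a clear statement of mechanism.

Every product in these traces is also a substrate, and one extra glucose can change how the enzyme treats it. The barley enzyme looks distributive on short chains, accumulates seven-unit chains (DP7), and appears processive from about DP8, where activity roughly triples. Maltoheptaose could sit on that boundary, so I cannot assume the equal rates that Poisson statistics require.

I need initial rates for each available length at equal, subsaturating molarity. Then I will run DP8 or longer, at or above any jump, beside maltotriose, sampling from a few percent conversion until the donor runs out.

My baseline for both will be dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), with c as molar concentration and k as measured relative rate. I will hold k constant beyond my longest acceptor, vary that assumption, and compare at equal glucose incorporation.

An early tail exceeding the model would be suggestive. To confirm it, the share of multiply extended products from the long acceptor must extrapolate above zero at zero conversion. The threshold rests on one enzyme's product profiles, so I will locate ours and report each length separately.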